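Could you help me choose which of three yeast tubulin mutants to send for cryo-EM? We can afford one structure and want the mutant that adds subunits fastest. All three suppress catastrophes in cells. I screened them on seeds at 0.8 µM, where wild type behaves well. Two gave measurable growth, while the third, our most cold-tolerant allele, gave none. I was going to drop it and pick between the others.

Run each pure mutant through a dilution series ending well below wild type's growth threshold before choosing. Your third could be the strongest assembler, already nucleating in solution at 0.8 µM. Fit growth rate against concentration within each workable range and rank the slopes, which requires no shared concentration.

If the third never grows, test 0.4 µM mutant plus 0.4 µM wild type against 0.8 µM wild type, checking that 0.4 µM wild type alone leaves seeds bare. Blending has little precedent, and although it can reveal a contribution, it cannot rank the pure protein.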